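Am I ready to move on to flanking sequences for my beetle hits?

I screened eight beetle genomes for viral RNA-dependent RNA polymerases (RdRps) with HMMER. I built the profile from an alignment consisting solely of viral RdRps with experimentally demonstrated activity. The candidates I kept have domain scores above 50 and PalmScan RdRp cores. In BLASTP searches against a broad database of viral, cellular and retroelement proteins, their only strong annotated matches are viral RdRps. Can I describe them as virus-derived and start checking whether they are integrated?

Best answer: You can, and the flanks are the right next job.

Strong profile matches become misleading when the training alignment contains reverse transcriptase (RT) relatives, as has happened with Pfam's PF05919 and PF00680. Such a profile recognizes both families, and its alignment has to be divided so that each hit can be scored against the two separately. Every sequence in your alignment is a demonstrated viral RdRp, so there is no RT group to separate out. Keep the profile as it is.

Even with a clean profile, candidates should be compared against RTs, but your BLASTP search covered that by including retroelement proteins. The PalmScan cores and domain scores support the same reading, although these tests are not fully independent. Any additional matches to uncharacterized insect proteins are no reason for rejection, as those may be unlabelled viral copies themselves.

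Describe how you built the profile, then look for beetle DNA on either side of each locus, ideally with reads spanning the junctions. Call a copy endogenous once that evidence is in hand.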